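A receptor-reporter fusion may label only part of the territory that a chemogenetic manipulation reaches. In TH-Cre mice injected with Cre-dependent AAV8 in the ventral tegmental area (VTA), antibody-stained hM4Di-mCherry can label mainly the ventral striatum while unfused mCherry labels the striatum more widely, despite similar midbrain patterns. The evidence is qualitative and comes from separate animals. Still, reading fusion staining as a projection map could lead you to credit a behavioral effect to the accumbens pathway when other outputs were also inhibited.

One possible explanation is that the two proteins distribute differently within neurons, leaving some axons with too little receptor to detect. Alternatively, the unfused vector may express more strongly or reach more lateral VTA and substantia nigra neurons. If the cell populations differ, the fusion map could be accurate.

Missed axons would matter because hM4Di does not need to act at striatal terminals. In midbrain slices, CNO inhibits evoked firing in neurons expressing the receptor. Systemic CNO could therefore reduce output through poorly labeled axons by acting at their cell bodies. Before calling a region spared, measure transmitter release there in intact animals, with and without the systemic ligand.

Fusion staining remains the right way to confirm the injection site, identify receptor-expressing cell bodies and locate receptor for a local infusion. Clearly labeled axons also show that the neurons reach a region. The concern is sparse or absent label.

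If you need to target one projection population, one way is to inject CAV2-DIO-Flp into the accumbens and a Flp-dependent hM4Di AAV into the VTA of TH-Cre mice. Any collaterals of those neurons remain exposed.

Before claiming pathway specificity from staining, compare the fusion with an unfused reporter. Do this for other receptors, tags and circuits too, where the mismatch is not established. Use several mice per construct, including existing mCherry-only controls if serotype, promoter, titer, injection and expression time are comparable. Stain matched midbrain and striatal sections in one batch, image them identically, and compare dorsal striatal label against counts of labeled VTA and nigral cells.

If both the cell populations and the axon maps agree, use the fusion map. If the populations differ, co-express a distinguishable cell-filling reporter with the receptor before deciding. If mCherry extends further from matching populations, treat that wider territory as potentially affected. Report fusion staining as the location of detectable receptor, and map projections with a matched unfused reporter.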